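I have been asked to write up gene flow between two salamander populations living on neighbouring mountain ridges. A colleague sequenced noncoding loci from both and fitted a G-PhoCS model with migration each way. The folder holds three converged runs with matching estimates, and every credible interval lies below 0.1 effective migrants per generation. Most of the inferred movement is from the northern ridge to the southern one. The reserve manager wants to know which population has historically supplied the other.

Can I give her a direction? I would hesitate if either estimate exceeded roughly one migrant per generation. Populations that well mixed probably retain little trace of which way lineages moved, and G-PhoCS can change both the amount and the direction between runs.

These salamanders are at least tenfold below that level, even at the upper bounds, and the runs agree. The ordinary reading of the posterior applies. I will report low gene flow, mainly from north to south, and give both directional estimates with their credible intervals.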